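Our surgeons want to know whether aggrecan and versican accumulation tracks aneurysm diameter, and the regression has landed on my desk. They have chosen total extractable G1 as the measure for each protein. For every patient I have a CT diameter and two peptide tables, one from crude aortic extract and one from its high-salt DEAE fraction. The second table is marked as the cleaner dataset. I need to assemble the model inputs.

Cleaved G1 without glycosaminoglycan chains largely misses the high-salt fraction. In aneurysm tissue, that loss outweighs the roughly threefold proteoglycan enrichment, leaving less G1 signal than in crude extract. Patients with more cleavage could therefore seem to have less accumulation, distorting my slope.

I will sum each protein's G1 peptides from the crude table and regress those against diameter. Whole-protein values would not rescue the fractionated data, because G3 tends to increase there and mask the G1 deficit. To gauge the effect in our patients, I will calculate fraction-to-extract ratios by domain.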